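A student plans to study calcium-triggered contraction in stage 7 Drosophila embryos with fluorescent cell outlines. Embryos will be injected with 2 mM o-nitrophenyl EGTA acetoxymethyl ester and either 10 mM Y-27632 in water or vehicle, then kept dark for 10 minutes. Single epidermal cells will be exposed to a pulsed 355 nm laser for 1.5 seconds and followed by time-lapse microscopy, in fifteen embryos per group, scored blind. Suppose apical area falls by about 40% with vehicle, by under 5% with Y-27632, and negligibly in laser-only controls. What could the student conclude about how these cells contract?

The laser-only controls show that the light alone does not shrink cells, so the 40% constriction can reasonably be attributed to uncaging. The question is then what differs between the two injected groups besides Rho kinase activity.

One possibility is that Y-27632 weakens the calcium trigger. Both groups receive the same cage, loading time and illumination, so variation in loading and photolysis should cancel unless the drug acts on those steps. Loading depends on membrane permeation and esterases, and release is photochemical. Y-27632 is neither a calcium chelator nor a recognised esterase inhibitor, and it absorbs too little at 355 nm to shade the cage. Reducing constriction from 40% to under 5% would require a substantial loss of trigger, for which there is no likely mechanism. Calcium imaging could confirm equal release, but the interpretation need not wait for it.

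A difference that does not cancel is the starting state of the cortex. Ten minutes of Rho kinase inhibition lowers myosin phosphorylation and cortical myosin before the flash. Calcium could therefore either activate the Rho pathway or act on machinery that Rho kinase keeps ready, and both would give this result.

Selectivity also sets a modest limit. Assuming roughly fiftyfold to hundredfold dilution, the embryo contains about 100 to 200 micromolar inhibitor, enough to affect other kinases such as atypical protein kinase C. Rho kinase remains the likeliest relevant target because it is the main activator of myosin II in this tissue.

The student could conclude that calcium uncaging triggers apical constriction requiring Y-27632-sensitive activity, most likely Rho kinase acting through myosin II. This supports active actomyosin contraction over passive shrinkage or laser injury, while leaving open whether calcium itself activates Rho kinase.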